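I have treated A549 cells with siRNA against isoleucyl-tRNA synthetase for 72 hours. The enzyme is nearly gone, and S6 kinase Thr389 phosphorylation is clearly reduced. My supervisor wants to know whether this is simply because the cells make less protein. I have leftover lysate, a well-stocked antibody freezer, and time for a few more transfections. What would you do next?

Most people would reprobe the lysate for phospho-eIF2α and a short-lived protein such as REDD1. Normal bands would settle nothing, because after days of knockdown they can conceal the loss of most protein synthesis. Neither measures a rate. How often they mislead is unknown, so use your transfections to check directly.

At 72 hours, label with [³⁵S]methionine/cysteine for two hours in complete medium with serum. Include non-targeting siRNA and a blank pretreated for 30 minutes with 100 µM cycloheximide. Using acid-precipitable counts per cell, calculate (knockdown − blank)/(non-targeting − blank). Do the same for a second, equally depleted synthetase, which may spare translation, and for mTOR knockdown, which estimates how much loss could result from weaker signaling.

If synthesis falls, bracket the deficit with cycloheximide doses maintained for all 72 hours, renewing drug and medium daily. Confirm with lactimidomycin. Report phosphorylated S6 kinase, total S6 kinase, and their ratio.

A similar fall in that ratio means that reduced translation could be responsible. Otherwise, general inhibition is an unlikely cause, leaving selective loss of a regulator or a non-translational role.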